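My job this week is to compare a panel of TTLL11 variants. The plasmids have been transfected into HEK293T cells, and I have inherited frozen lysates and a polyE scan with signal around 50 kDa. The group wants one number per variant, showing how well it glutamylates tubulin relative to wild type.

Most people would start by drawing one rectangle around the tubulin region and subtracting the empty-vector lane. But my rectangle would also contain an unidentified TTLL11 substrate that sits between α and β and stays modified in binding mutants. No inactive control can subtract something the enzyme itself produces. If that band supplied half the wild-type signal and held steady, a variant with no activity on tubulin would score 50%. Picking the next band under α could land me squarely on it.

So my effort goes into identifying β. I'll need wild type, empty vector, dead E441G and binding-defective I594W, all loaded within the linear range of a wild-type dilution series.

For separation, I'll pour 10% acrylamide at 74:1 with bis, in 375 mM Tris, pH 9, with 0.1% Sigma L5750 SDS. The tank gets 50 mM Tris, 384 mM glycine and 0.1% SDS, and I'll try 150 V for 80 minutes.

I'll stay with polyE, as GT335 won't show this activity here. Antibodies against α and β go in the second channel, and they decide where my boxes sit. The middle band gets a third box and its own column. If the boxes overlap, I'll load less or run longer.

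β is my readout because α is mostly tyrosinated and responds weakly. Boosting α would mean a new transfection with VASH2/SVBP. For each lane I'll take R = β polyE/total tubulin, check that enzyme levels are comparable and calculate (R_variant − R_empty)/(R_wild-type − R_empty).

If I594W looks like wild type, I should question my boxes. Variants that keep only the middle band probably have trouble recognising microtubules, while those losing everything may have catalytic, folding or expression defects. The extra band has only been seen qualitatively under overexpression, so I'll judge its size on my own membrane and take key variants into assays with purified enzyme and microtubules.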